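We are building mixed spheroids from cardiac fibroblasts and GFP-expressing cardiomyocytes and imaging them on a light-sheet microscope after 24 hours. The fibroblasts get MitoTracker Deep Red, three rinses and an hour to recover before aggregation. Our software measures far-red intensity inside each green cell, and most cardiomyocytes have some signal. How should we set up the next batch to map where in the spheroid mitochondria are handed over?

Far-red signal in a cardiomyocyte can arise in two ways. A labeled mitochondrion may enter it, or dye may seep out of a fibroblast and collect in mitochondria the cardiomyocyte already had. Your software adds these together. Seepage continues after rinsing and an hour's recovery, so your map could largely show where dye has spread.

The essential change is to let the fibroblasts unload that dye for about a day before aggregation.

1. While they are still a monolayer, treat them with 100 nM Deep Red for 20 minutes at 37°C, using 10 mL complete medium per T75.
2. Rinse thoroughly in PBS, followed by five 10 mL exchanges of growth medium.
3. Return the flask to the incubator with 12 mL dye-free medium, at least overnight and ideally for 24 hours. Fix this time for all batches.
4. Aspirate, rinse with PBS, detach with trypsin, neutralize and pellet. Resuspend and spin twice more, each time in 10 mL medium.
5. Count and aggregate, beginning with equal numbers of each cell type.
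6. Alongside every batch, let spare donors condition medium for 24 hours. Filter it and apply it to cardiomyocyte-only spheroids for 24 hours. Subtract the positive percentage obtained with unstained donors' medium to get your background.

A day's wait has support for only one dye and a few cell types, so test waits of 1, 6, 16 and 24 hours on your light-sheet system. You want background close to zero and unchanged median intensity. Check that fibroblast mitochondria are still bright, since division dilutes the label.

Tightly packed cells may also pass dye through contacts, which waiting does not exclude. Map distinct labeled organelles inside cardiomyocytes, follow their movement by time-lapse, and distrust uniformly glowing networks. Finally, reproduce the central pattern with a fluorescent protein targeted to fibroblast mitochondria.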